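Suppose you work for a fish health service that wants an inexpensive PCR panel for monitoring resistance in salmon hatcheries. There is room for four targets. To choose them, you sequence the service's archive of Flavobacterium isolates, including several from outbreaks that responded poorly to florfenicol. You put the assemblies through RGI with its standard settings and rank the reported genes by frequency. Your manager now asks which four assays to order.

Flavobacterium is poorly represented in CARD, and that should catch your eye. RGI's bitscore cutoffs can reject even a complete floR that is 99% identical to the reference. It becomes a Loose hit, hidden by default, and your panel could omit the target you most need. So rerun with `--include_loose` and judge each hit by identity and coverage. Start at 80% identity or more and 80–120% of reference length, with most of the reference aligned. These limits are provisional, so inspect borderline hits. Cross-check every assembly with ResFinder, and only then rank your targets.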